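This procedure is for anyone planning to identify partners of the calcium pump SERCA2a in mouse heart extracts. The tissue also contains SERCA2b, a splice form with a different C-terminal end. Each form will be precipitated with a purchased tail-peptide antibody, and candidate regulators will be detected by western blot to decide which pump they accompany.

1. Split extract equally among both antibodies and matched IgG, so recoveries are comparable.
2. Blot input and eluates for candidates and specifically for SERCA2b. Tail antibodies can recover a second isoform: anti-LAMP2B ab18529 precipitates human LAMP2A, which probably brings its own partners. Pan-SERCA2 detection would hide such mixing.
3. If SERCA2b exceeds IgG background in the SERCA2a eluate, first try material lacking only SERCA2b, confirming that bait and candidate remain. Recovery there cannot require SERCA2b.
4. Until a mixed pulldown is resolved, record shared candidates as unassigned.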